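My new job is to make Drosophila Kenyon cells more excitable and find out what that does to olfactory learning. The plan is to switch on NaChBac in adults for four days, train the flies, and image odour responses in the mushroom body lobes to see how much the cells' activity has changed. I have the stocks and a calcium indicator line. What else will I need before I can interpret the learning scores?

I need spike counts. Despite its reputation, four days of adult-only NaChBac strongly suppresses Kenyon cell spiking and impairs learning, while axonal and dendritic odour-evoked calcium looks normal. My lobe images would miss the loss. So I should patch somata in vivo on day four, give the same current steps to expressing cells and identically induced controls without the channel, and count fast, narrow spikes, excluding slow plateaus. Without a rig, cell-body imaging could expose a deficit, though it couldn't certify normal firing. I'll book the rig before training any flies.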